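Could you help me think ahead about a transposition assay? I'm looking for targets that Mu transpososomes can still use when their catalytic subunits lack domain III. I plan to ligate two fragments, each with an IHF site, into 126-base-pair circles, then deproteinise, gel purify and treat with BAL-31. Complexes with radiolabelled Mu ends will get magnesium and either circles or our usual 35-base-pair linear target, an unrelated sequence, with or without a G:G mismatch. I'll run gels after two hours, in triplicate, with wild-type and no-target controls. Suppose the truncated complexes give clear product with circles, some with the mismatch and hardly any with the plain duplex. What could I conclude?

The gel reports radiolabelled Mu ends that have become covalently joined to another DNA. Transfer into other donor molecules could also give slower bands, but these would appear without target. Leftover IHF or linear ligation products could confuse the circle result, but deproteinisation, gel purification and BAL-31 should remove them. A target-dependent band of the expected size is therefore good evidence of strand transfer into circles.

The harder question is whether circles would win even if bending contributed nothing. Their sequence is different and might contain favoured insertion sites. Mu's preference is fairly degenerate, however, so both targets probably contain usable sites, and efficient wild-type use of the plain duplex would confirm that it is not intrinsically poor. Sequence alone would need to turn a nearly inactive complex into a clearly active one, which is possible but less likely than a modest change in yield.

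Length also matters. Assuming a footprint of roughly 25 base pairs, the duplex offers about ten binding positions and the circle 126. That could favour circles by up to roughly tenfold at equal molarity, or about threefold at equal mass, so some of their advantage may be unrelated to curvature. Neither length nor an unrelated sequence explains the mismatch result, though. If deformability were irrelevant, the two short duplexes should behave similarly, yet introducing a flexible point restores some activity.

The supported conclusion is that domain III on the catalytic subunits is dispensable for joining chemistry, and that minicircles and, less effectively, mismatched DNA are usable targets without it. Provided wild-type complexes use the plain duplex well, the likeliest explanation is that domain III helps capture or stabilise bent target, and that pre-bent or flexible DNA partly replaces this help. The results would not show that domain III bends DNA directly. Assigning a numerical share of the rescue to circularity would require the same 126-base-pair sequence in linear form.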